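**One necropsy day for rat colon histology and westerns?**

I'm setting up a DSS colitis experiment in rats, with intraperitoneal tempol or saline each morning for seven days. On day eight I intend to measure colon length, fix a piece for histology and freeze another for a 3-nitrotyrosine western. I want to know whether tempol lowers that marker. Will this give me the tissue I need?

**Best answer**

Add tempol and saline groups collected about 30 minutes after the day-seven injection. Tempol's effect on this blot can be brief. In imiquimod-inflamed mouse skin, the signal drops within half an hour and rebounds fully by 24 hours, although daily treatment reduces macrophage influx and discomfort. Whether rat colon behaves that way is unsettled, so sample both times.

Keep the interval equal across rats, freeze tissue immediately, and compare each tempol group with its own saline group. If neither time shows a fall, try other intervals or another assay before calling tempol inactive.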